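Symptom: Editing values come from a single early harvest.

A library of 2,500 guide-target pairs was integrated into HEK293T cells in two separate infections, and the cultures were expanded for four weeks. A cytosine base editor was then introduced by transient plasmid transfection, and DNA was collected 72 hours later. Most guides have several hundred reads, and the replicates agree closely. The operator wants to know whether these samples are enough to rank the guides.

A hasty verdict would reject good data, either because the cultures are a month old or because three days of editing seems too short.

Culture age is a concern when dividing cells express a cytosine editor constitutively. In those pools, measured editing can drop and replicates can separate from about three weeks after infection, perhaps because cells with weak editor activity outgrow the rest. That design calls for a time course and pooled harvests around days 10–17.

These cells received the editor by transfection just 72 hours before collection. They spent the four weeks of expansion without it, so there was no prolonged selection against its activity. Three days is a normal harvest time for transient delivery.

Analyze the samples as usual. Keep guides with at least 100 reads in both replicates, and divide C-to-T reads by total reads at each target position. Divide that value by the guide's correctly paired fraction to allow for lentiviral recombination. Since the replicates agree, merge them and rank the guides. No further harvests are needed.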